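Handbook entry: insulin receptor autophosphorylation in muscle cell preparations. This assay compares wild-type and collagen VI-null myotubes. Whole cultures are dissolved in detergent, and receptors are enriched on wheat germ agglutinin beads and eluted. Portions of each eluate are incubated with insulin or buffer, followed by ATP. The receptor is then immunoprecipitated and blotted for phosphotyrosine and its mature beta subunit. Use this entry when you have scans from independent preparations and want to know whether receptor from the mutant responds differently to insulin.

A quick comparison of raw phosphotyrosine bands would mistake uneven receptor recovery for a change in activation. Yields vary during enrichment and precipitation, so each signal needs to be divided by the receptor in its own lane.

1. Confirm when the insulin was added, because this determines the denominator. When intact cells are stimulated, only surface receptors meet the hormone, and a matrix mutant with a shifted surface pool needs a parallel surface measurement. In this assay insulin is added after solubilization. Receptors are accessible wherever they once resided, so the standard ratio applies without a surface correction.

2. Check that both genotypes had the same insulin concentration, ATP concentration, temperature and reaction time. Each affects how much phosphate accumulates.

3. Select exposures in the linear range and subtract local background. Saturated bands make real differences look smaller.

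4. Divide phosphotyrosine by the mature beta subunit signal in each lane. This accounts for recovery. Leave the uncleaved precursor band out of both measurements so that they describe the same species.

5. Calculate the induced response as R = ratio with insulin − ratio with buffer. Some phosphorylation occurs with ATP alone, and it should not be credited to the hormone. Keep the buffer values, since basal activity may also differ.

6. Divide mutant R by the wild-type R from the same run and membrane. Antibody performance and transfer vary too much to compare raw values across blots.

7. Average those relative values across independent preparations, showing the individual points and their uncertainty. Repeated lanes from one eluate reflect only technical variation.

8. Report the outcome as insulin-induced autophosphorylation per solubilized receptor. Similar values mean that no difference in responsiveness was detected under these conditions. Keep the claim to the extracted receptor, because that is what met the insulin.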